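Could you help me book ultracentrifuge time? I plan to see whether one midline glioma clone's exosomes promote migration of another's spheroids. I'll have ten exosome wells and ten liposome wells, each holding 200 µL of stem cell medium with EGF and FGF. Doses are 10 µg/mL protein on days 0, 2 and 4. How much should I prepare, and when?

Before counting wells, consider that your recipients are producers too. A response already driven from within may barely register an outside dose. Snail ganglia make their own nitric oxide, for instance, and a neuron there can ignore added nitric oxide until synthesis is inhibited.

Home-made exosomes and growth factors could be doing that to your spheroids, so your whole preparation might buy a misleading negative.

Budget for damping their secretion and testing whether donor exosomes bring migration back. First reserve a week or so to titrate GW4869 around 10–20 µM, checking that vesicle output drops and cells stay viable for the full assay. Then duplicate both groups under continuous inhibitor, matching DMSO. Twenty exosome wells, dosed three times at 2 µg, need 120 µg per experiment plus losses, so book those spins to follow the titration.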